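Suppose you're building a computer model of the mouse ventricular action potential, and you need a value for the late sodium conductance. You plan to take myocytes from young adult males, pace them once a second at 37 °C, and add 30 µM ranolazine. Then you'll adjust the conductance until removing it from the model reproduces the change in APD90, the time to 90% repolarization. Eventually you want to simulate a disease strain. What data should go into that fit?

Your fit is only as good as your drug. Ranolazine at that concentration inhibits late current, yet it makes these action potentials longer, and it does so with almost no IKr potassium current to block. You'd be asking the loss of an inward current to explain prolongation, which would push your estimate toward zero.

Eleclazine, a more selective inhibitor, makes them shorter, even in normal mice. So collect responses to 10 µM eleclazine in wild-type and diseased cells, against time-matched vehicle. Then fit the conductance only once an unrelated selective blocker has reproduced the shortening.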